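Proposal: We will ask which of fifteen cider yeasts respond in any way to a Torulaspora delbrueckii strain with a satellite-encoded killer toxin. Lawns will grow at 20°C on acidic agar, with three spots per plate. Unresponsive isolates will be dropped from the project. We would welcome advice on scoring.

Review: Isolates will be discarded on negative evidence, and several negatives add little if they share a blind spot. Two antibody-based maps of a protein's DNA binding can omit the same sites, possibly because nearby machinery obstructs both.

Here the obvious scores, clearing, methylene blue staining and colony counts, all require inhibition or death. You could therefore discard responders that survive.

With another killer yeast, a lawn can pass all three and still develop a late, white, raised halo of elongated cells. Whether cider yeasts do so needs checking. Keep plates beyond day five; reading every two days for two weeks is a reasonable, untested schedule. Count elongated and normal cells beside each spot and in distant lawn. Include a verified toxin-cured producer, around which a toxin-dependent halo should be absent, before recording any isolate as unresponsive.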